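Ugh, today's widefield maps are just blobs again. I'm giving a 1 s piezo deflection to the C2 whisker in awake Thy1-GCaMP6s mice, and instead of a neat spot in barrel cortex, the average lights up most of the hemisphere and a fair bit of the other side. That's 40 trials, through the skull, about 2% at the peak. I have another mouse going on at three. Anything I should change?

My best bet is that the mouse is startling or whisking, which activates both hemispheres and buries the C2 response. A full second gives that plenty of time to develop. For three o'clock, use a 100 ms stimulus with smooth ramps, roughly 5 degrees, and collect 60 to 100 trials at jittered intervals of 6 to 10 s. Check that the piezo touches only C2, mask its click with white noise, and film the face so you can drop trials with movement.

Before then, reanalyze today's data using only the first 200 ms after onset, minus the preceding half second. Scale the colors to the peak, and subtract the mean across cortex as a quick check. If a spot appears about 1.5 mm behind bregma and 3 to 3.5 mm lateral, then spreads in later frames, your prep is fine and the averaging window was the problem. A 2% peak is reasonable through the skull.

The next suspect is the piezo's sound or vibration. Run 20 trials with it just clear of the whisker. If the blob persists, soften the ramps and mount the piezo separately from the head holder. Hemodynamics can also smear the map, but mostly after about half a second, with darkening and visible vessel patterns. The early window avoids most of that, and interleaved 405 nm frames help if you already have them. If even the earliest response is diffuse, check that the vessels over barrel cortex are sharp, since the skull curves out of focus there.

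If you mainly need to locate C2, fall back on light isoflurane, around 0.75 to 1% with the mouse kept warm, provided your protocol covers it. That removes the movement and usually gives a much tighter spot. Mapping a second whisker a couple of barrels away and subtracting the two maps also cancels much of the shared signal.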